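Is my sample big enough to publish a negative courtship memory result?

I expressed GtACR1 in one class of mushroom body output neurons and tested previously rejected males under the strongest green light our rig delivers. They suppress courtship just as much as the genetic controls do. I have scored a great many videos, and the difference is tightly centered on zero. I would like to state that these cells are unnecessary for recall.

**Best answer:** Your sample may be ample, but it covers a single brightness. Silencing can alter behavior under weak light yet show nothing under the strongest, so even a precise zero leaves your question open.

Test new males at 1, 5, 20 and 100 percent power, keeping the timing identical. Compare them with genetic controls lit at the same level, and replicate any difference. How often bright light hides an effect is unknown, so check your own line. "Unnecessary" needs negligible differences across that whole range, plus evidence that the cells were inhibited.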